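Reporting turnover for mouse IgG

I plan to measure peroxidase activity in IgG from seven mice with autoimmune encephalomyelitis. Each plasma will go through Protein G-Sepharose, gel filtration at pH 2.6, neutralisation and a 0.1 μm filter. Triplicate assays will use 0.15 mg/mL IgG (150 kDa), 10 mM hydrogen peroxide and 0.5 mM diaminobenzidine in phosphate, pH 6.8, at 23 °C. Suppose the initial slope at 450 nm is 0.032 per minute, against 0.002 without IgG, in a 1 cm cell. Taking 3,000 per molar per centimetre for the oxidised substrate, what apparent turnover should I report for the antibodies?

Let's get the arithmetic on the board first. Subtracting the blank leaves 0.030 absorbance units per minute, and dividing by 3,000 and the 1 cm path gives 10 μM of substrate oxidised per minute. Our IgG, at 0.15 g/L and 150,000 g/mol, is 1 μM. We use only 2% of the diaminobenzidine each minute, so an initial slope is reasonable.

Now we ask what the sample contains that the blank lacks. One candidate is a blood enzyme carried along with the IgG, which subtraction would not cancel. A true peroxidase turning over roughly 100 to 1,000 times per second would need to be present at about one molecule per 600 to 6,000 antibodies. That sounds small, but myeloperoxidase in plasma is only roughly one per ten thousand IgG or fewer before we purify anything. Protein G then removes most unrelated protein, and gel filtration at pH 2.6 breaks up immune complexes and separates most of their cargo. Haemoglobin is more plentiful, but it is such a weak peroxidase that we would need percent-level contamination, and acid dissociates it and releases its haem. Neither is likely to supply most of our signal.

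The other difference is the neutralised column buffer, which could bring trace metals or shift the pH. To explain the slope, it would have to raise the background sixteenfold, which is implausible for a modest aliquot in phosphate buffer. Even doubling the background would lower our answer by only 7%. Putting the same buffer in the blank takes care of it.

So we report an apparent turnover of about 10 per minute, or 0.17 per second, per IgG molecule, at 10 mM peroxide, 0.5 mM diaminobenzidine, pH 6.8 and 23 °C. This is an average over the polyclonal preparation at those concentrations, so any catalytic subset would be turning over faster.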